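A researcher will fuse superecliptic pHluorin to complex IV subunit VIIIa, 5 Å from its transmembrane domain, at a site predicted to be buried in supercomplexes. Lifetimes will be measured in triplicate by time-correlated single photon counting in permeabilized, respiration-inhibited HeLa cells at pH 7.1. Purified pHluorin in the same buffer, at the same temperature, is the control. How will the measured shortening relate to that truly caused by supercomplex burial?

Following the probe from synthesis, I see it imported, inserted into the inner membrane and assembled into complex IV, only some of which joins supercomplexes. Probes on free complex IV or unassembled subunits still emit, so they dilute the burial signal in the average lifetime. That matters if the aim is the shortening per buried molecule.

Permeabilization then releases cytosol, and inhibiting respiration lets the local pH approach 7.1. With buffer and temperature matched, and protonated pHluorin essentially dark, I don't expect an important pH artefact. What stays behind is the mitochondrion itself, with its folded membranes and concentrated proteins.

Once excited, the probe emits at a rate that scales roughly with the square of the surrounding refractive index. Could the short tether alone mimic burial? Direct quenching by the membrane seems unlikely because the barrel shields the chromophore, and the optical effect extends well beyond molecular contact, so the exact 5 Å spacing is probably secondary. But that same reach means that even an unburied probe senses the surrounding lipid and protein, which the purified control lacks. Raising the effective index from about 1.335 to a plausible 1.37 to 1.40 would shorten a 2.5 ns lifetime by roughly 0.1 to 0.2 ns. Burial would need to contribute something approaching a nanosecond to make this minor, whereas I would expect a few tenths at most. The final subtraction assigns both contributions to burial.

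I therefore expect the measured shortening to overestimate the average shortening truly caused by supercomplex burial, with some shortening persisting even without supercomplexes. The better reference is pHluorin on an exposed complex IV site on the same side of the membrane, in identically treated cells. Measuring the original fusion after disrupting supercomplex assembly, while keeping complex IV intact, would test whether the remaining difference really reflects burial.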